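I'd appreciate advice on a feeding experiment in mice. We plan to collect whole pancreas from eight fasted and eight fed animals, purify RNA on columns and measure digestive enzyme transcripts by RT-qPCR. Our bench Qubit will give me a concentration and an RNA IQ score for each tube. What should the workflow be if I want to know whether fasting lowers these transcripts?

Add electrophoresis before you make cDNA. In Trizol extracts of neonatal pig islets, IQ can look fine when the RNA is badly broken down, and limited evidence indicates that those extracts amplify poorly. Whether this carries over to column-purified mouse pancreas isn't established, but if it does, damaged RNA could pass for a fasting effect.

1. Obtain an RNA integrity number (RIN) for each extract on a Bioanalyzer. Without one, try a TapeStation or examine the 28S and 18S bands on a denaturing gel.
2. Take your best and worst extracts and compare IQ, RIN and raw reference-gene Ct at equal RNA input. Include degraded RNA, because good samples cannot reveal whether IQ misses bad ones.
3. Plot Ct against RIN, and put your cut-off where Ct begins to climb.
4. Exclude failures and confirm that the fed and fasted groups have similar integrity.

If IQ flags every bad extract, it may serve for future pancreas work. If it passes extracts with low RIN and late Ct, keep the extra screen. For these sixteen mice, select samples by electrophoresis.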